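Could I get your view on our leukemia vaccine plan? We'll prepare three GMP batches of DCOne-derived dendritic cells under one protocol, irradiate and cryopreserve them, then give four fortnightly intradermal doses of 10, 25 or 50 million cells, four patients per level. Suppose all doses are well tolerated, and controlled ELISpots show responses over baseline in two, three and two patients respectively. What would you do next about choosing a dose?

Let's put the numbers on the board: two of four at 10 million, three of four at 25 million and two of four at 50 million. That gives us seven responders in twelve, with activity at every level. The apparent peak is one patient, so we have no evidence that 25 million is best or that the response falls above it.

Next we can ask whether manufacturing is hiding a dose effect. Dendritic cell batches can differ in maturity and recovery after thawing, which would matter most if each batch supplied a different cohort. But our doses span fivefold, so to flatten that range the batches would need to differ severalfold in potency, in just the opposing direction. We are using one cell line and one GMP protocol, which removes the donor variation that troubles patient-derived vaccines. Differences that large are unlikely among batches meeting release specifications. We can look over the allocation and release records, but differences in patients' immune competence are a much likelier source of scatter.

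We should also ask what the ELISpots recognise. These cells are allogeneic, so responses to whole vaccine cells could be directed at foreign HLA. If our controlled assays use leukemia antigens such as WT1 or PRAME, with baseline and negative controls, that concern largely goes away.

So we conclude that all three doses are tolerated and immunogenic in this small study, with no maximum tolerated dose reached and no optimum established. We would take 25 million forward as a practical working dose and compare it with 50 million in a randomised expansion, ideally in patients in remission with measurable residual disease, spreading batches across both arms. If supply or injection burden is limiting, 10 million is a defensible comparator instead. We would choose on the size and durability of antigen-specific responses, residual disease clearance and safety, favouring the lower dose if they are comparable.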